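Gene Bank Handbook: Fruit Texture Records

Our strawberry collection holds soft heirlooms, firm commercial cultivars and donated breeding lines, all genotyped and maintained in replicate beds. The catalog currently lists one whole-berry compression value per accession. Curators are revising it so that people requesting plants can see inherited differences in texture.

1. Take compression readings first, because handling softens berries.
2. After training together, score skin by thumb rub and flesh by gentle squeeze, each from 1 to 9. Separate scores can capture inherited differences that compression misses.
3. Log assessor and picking date, so that means can be adjusted for both.
4. Compare methods on heritability and cross-validated genomic prediction, because evidence is limited and hands may separate uniformly firm accessions poorly.
5. Catalog both scores as primary unless compression matches them on both tests. Correlation between methods cannot show equal genetic information.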